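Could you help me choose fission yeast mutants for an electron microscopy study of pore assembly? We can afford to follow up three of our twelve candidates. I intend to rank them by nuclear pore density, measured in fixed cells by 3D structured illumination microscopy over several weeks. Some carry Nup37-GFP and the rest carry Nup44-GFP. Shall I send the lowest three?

Ranking the densities directly could select for the tag, since strains with different labelled nucleoporins give reproducibly different counts. Move all twelve to Nup44-GFP and include a matching wild type in every session. Keeping cell cycle stage and detection settings constant, divide each count per surface area by that session's wild-type mean, and rank those ratios across replicates. Also measure total nuclear fluorescence per area before reconstruction, because a reduced count alone doesn't establish pore loss. Send the lowest-ranking mutants in which both measurements fall.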